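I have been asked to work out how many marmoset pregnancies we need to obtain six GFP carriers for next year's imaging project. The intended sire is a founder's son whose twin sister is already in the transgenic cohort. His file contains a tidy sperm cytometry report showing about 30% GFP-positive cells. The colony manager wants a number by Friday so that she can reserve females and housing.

Most people would divide six by 0.3 and budget for twenty infants. But his true yield could be zero, since a carrier's non-transgenic twin can have fluorescent sperm. That effect is sparsely documented, so I need his own genotype. Blood could just reflect his sister's cells. I'll request controlled transgene PCR on sperm and on skin fibroblasts frozen, thawed and recultured for at least five days to deplete blood cells. Two negatives mean finding another sire. With two positives and one hemizygous insertion, twelve infants should give six carriers on average.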